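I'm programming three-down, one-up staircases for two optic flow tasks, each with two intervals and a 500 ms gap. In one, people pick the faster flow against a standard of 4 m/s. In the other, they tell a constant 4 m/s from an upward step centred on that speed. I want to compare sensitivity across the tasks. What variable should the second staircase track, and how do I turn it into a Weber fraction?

Centring a change on its comparison means that the beginning and the ending each give away the answer. A staircase knows only whether answers are right, so it will settle in whatever units you supply, even units that exaggerate the difference people are judging.

Suppose that someone can just discriminate 4.6 from 4 m/s, a fraction of 0.15. By attending to final speeds, he can drive your second staircase down to a step from 3.4 to 4.6. Tracking the whole step would return 1.2 m/s instead of 0.6, and dividing by 3.4 would give about 0.35. You'd be left explaining a weakness in perceiving acceleration that your code had created.

Have the staircase track d, the amount by which the end speed exceeds the standard, and generate the two speeds as 4 − d and 4 + d. This is a between-interval difference, just like the increment in your first task. Use the same stepping and stopping rules in both, so that they target the same accuracy, about 79%, and keep both in simulated metres per second. Save 2d in a separately labelled column if you wish, but calculate the Weber fraction as d/4 and compare it, person by person, with (test speed − 4)/4.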